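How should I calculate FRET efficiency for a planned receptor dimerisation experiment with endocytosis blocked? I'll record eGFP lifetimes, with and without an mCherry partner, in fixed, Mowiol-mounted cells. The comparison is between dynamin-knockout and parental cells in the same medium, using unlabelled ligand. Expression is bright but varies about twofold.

Uneven expression is the usual worry, and you can handle it by comparing cells with similar expression and acceptor-to-donor ratios, since these affect the fraction of donors paired with an acceptor.

Your design resembles one that goes badly wrong, where the treatment supplies light that is mistaken for the donor's. The dynamin inhibitor dynasore fluoresces, can persist through fixation and washing, and can pull apparent lifetime from about 2.0 to 0.7 ns. Matched donor references don't correct that false FRET, so it calls for advance blanks and an anisotropy check.

That requires an added fluorescent substance, however, and your block is genetic. Go ahead normally. Put donor-only wells of each line in every plate row, and calculate E = 1 − τDA/τD from that row's lifetimes with and without acceptor.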